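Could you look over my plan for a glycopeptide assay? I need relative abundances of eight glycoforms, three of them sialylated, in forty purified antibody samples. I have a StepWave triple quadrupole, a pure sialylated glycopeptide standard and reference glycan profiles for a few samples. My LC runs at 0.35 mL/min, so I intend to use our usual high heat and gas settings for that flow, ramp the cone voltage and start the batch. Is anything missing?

A quick run could understate your sialylated forms and inflate the smaller ones, even with a perfectly flat cone ramp. On this kind of source, hot, fast drying gas can strip sialic acid regardless of cone voltage or offset.

Inject your standard and measure the fraction lost, F = D/(D + P). P is the intact area, and D is the coeluting area with one fewer sialic acid.

Spend most of your effort on a factorial covering desolvation temperature, gas flow and capillary voltage, the last probably being the weakest. Include replicate center runs, beginning around 350–450 °C, 400 L/h and 3 kV. Model F alongside intact signal and choose minimal loss at usable sensitivity. Those values suit 0.15 mL/min, so you may need more gas. Remeasure F at every increase.

Test cone and offset too, because this advice rests on a single instrument model and peptide, and short tryptic glycopeptides may differ. If F holds steady, maximize signal with them. Then correct the remaining response differences against your reference profiles, reserving some for validation.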